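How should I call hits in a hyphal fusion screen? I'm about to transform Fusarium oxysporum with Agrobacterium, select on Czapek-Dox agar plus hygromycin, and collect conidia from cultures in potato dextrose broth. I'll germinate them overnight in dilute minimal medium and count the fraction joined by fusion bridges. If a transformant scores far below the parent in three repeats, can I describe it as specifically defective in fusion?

Some F. oxysporum transformants selected on Czapek-Dox agar barely grow on that medium once they are on their own. A germling short of a nutrient could make few bridges in all three repeats, so repetition won't show specificity. If poor growers score as hits more readily than other strains, your screen will also concentrate them.

Start from single-spore, bacteria-free cultures of the parent and each hit, grown on rich medium. Wash the conidia and put well-separated 2 μl drops, at 10^7/ml, on potato dextrose agar and on Czapek-Dox with no antibiotic or supplements. After 7 days at 25°C, examine both the width and the appearance of the colonies.

Where only the Czapek-Dox colony is poor, first try ammonium instead of nitrate, and amino acids, vitamins and nucleobases, together and then one at a time. See whether fusion recovers along with growth. Where both colonies are poor, allow for reduced growth when scoring bridges. Where both are normal, go ahead with the fusion candidate and confirm its gene by complementation or a fresh deletion.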